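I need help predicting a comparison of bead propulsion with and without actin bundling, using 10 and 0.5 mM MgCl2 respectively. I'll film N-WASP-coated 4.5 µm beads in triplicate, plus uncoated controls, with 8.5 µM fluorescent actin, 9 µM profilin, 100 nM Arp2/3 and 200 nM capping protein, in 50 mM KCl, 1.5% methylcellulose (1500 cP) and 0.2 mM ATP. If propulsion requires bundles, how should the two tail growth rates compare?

With this recipe, tails will probably grow in both conditions, possibly at similar rates, even if propulsion requires bundles. You would expect fast growth at 10 mM MgCl2 and little or none at 0.5 mM only if lowering magnesium actually removed the bundles.

The difficulty is the 1.5% methylcellulose. Magnesium promotes bundling by reducing the repulsion between filaments, but methylcellulose pushes them together independently through depletion forces. Roughly 0.2 to 0.3% is commonly used to hold filaments near the coverslip, and long filaments can begin to bundle at or somewhat above that range. You have five or more times as much, with 50 mM KCl already screening much of the charge. Capping protein will keep many filaments short and harder to bundle, but you cannot count on that at this polymer concentration, especially where they are densely packed beside the bead.

Having the same methylcellulose in both samples doesn't cancel the effect, because it supplies the very thing your low-magnesium condition is meant to lack. Equal rates would therefore not show that bundles are dispensable, and any difference could reflect the degree of bundling or other effects of magnesium on assembly. Uncoated beads only establish that tail formation needs N-WASP.

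Reduce the methylcellulose to about 0.2 to 0.25%, or omit it and use a shallow chamber. Then confirm, from filament brightness in TIRF or by electron microscopy, that bundles are present at 10 mM and absent at 0.5 mM in the complete mixture. Under those conditions, a requirement for bundles predicts sustained tail growth at high magnesium and much slower or stalled growth at low magnesium, although actin may still accumulate around the beads. Restoring movement at 0.5 mM with a bundler such as fascin would tie the difference to bundling itself.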